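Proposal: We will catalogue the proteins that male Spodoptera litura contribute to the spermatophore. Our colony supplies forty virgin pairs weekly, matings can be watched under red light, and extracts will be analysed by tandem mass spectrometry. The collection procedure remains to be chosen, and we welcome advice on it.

Review: The aim assigns a product to one partner, yet it normally takes shape within the other. Such samples can carry both partners' molecules even after washing. Dissection from females could therefore lengthen your male catalogue with her proteins.

There may be an alternative. In the related S. exigua, a male separated five minutes into copulation completes his spermatophore externally. Why he continues is unknown, so your species needs its own test. Gently separate a few pairs at five minutes, keep the males alive, and record when growth stops. Compare bulb, neck and filling with freshly dissected natural specimens. If they are complete, collect this way, and otherwise dissect immediately after mating. Include virgin tracts of both sexes as references. Either way, snap-freeze promptly and extract with protease inhibitors, because at least one S. exigua protein is cleaved even externally, which points to a male protease.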